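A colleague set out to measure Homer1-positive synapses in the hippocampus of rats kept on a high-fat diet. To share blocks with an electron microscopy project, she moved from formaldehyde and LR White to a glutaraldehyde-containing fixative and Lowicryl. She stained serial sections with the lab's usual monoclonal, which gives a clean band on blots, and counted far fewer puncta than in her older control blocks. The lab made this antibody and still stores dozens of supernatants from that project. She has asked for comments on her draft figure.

A monoclonal count reflects the availability of one epitope in one preparation. When processing changes, a clone can lose nearly all its signal while others against the same protein keep working. Her figure therefore cannot yet distinguish a dietary effect from antibody failure, and the clean blot says little about binding in resin. Whether this particular clone has failed is unknown until she checks.

The most valuable step is to screen those stored siblings for use on the new blocks. She should do that before weakening fixation, which may cost her other targets, or dissolving the resin, which harms fine structure.

With so many supernatants, embedded cells make a useful first filter. She should transfect about half of a COS-1 culture with Homer1 and a marker, pellet it after three days, and use the new fixative and Lowicryl. She should then stain 400 nm sections in 96-well plates, grade selective labeling of marked cells from 0 to 4, and carry forward grades of 2 or higher. She can expect roughly half of those to work on brain, and a few good clones to be missed.

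The real test is titration on serial 70 nm sections of the new hippocampal blocks from several rats, with synapsin and an independent Homer1 antibody. Once lipofuscin is excluded, convincing puncta will mostly appear in at least two consecutive sections, next to terminals and away from nuclei and inhibitory synapses. Using the reference marker to identify synapses, she should divide each clone's detected synapses by volume for sensitivity, and by its total puncta for specificity, then pick a clone strong on both.

Finally, she should recount both diets with that clone, using controls processed the new way. A decrease belongs in the figure only if a second clone also shows it.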